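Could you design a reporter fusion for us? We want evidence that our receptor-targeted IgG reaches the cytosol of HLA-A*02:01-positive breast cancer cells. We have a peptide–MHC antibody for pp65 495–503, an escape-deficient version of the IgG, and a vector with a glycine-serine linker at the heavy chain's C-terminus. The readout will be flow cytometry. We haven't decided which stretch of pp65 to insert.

Gladly. You'll be deducing where a molecule has travelled from where its epitope ends up, and different histories can share an endpoint. Whatever is merely nearby then swells the result. In membrane simulations, for instance, free calcium ions can sit at the same depth as lipid-bound ones, so depth alone can't establish binding.

For you, the nearby material is IgG bathing the cells. The tempting insert, 480–503, spares the proteasome a cut, but that cut is what ties the signal to the cytosol. A fusion that stops at the epitope's final anchor loads MHC-I from the medium, and you could claim delivery where there was none.

Insert 480–516 instead, followed by the stop codon. This gives 15 native residues upstream, which matters because the bare epitope on your type of linker isn't presented. It also gives 13 downstream, shutting off surface loading. The length is an empirical matter: tails under seven residues also lose presentation after uptake, while 13–16 perform best.

Put the same insert on both IgGs and start near 4 µM. The active fusion should stain after 18 hours at 37 °C but not after 3 hours at 4 °C, and the escape-deficient one should stay at background in both conditions.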